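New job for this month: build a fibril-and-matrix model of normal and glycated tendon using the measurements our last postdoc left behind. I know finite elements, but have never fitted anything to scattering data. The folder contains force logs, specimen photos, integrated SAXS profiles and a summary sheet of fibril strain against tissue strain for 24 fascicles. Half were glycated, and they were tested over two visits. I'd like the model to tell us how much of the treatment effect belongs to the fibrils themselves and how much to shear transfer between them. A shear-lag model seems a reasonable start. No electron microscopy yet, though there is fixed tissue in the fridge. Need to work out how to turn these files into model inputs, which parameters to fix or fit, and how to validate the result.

I'll start with a one-dimensional shear-lag model and fit two parameters per group: fibril modulus and a lumped shear-transfer parameter. These data can't separate matrix shear modulus from fibril length, radius and spacing. First I'll plot stress against fibril strain, whose slope approximates fibril modulus times volume fraction. The fibril-to-tissue strain ratio then constrains transfer. Stiffer fibrils alone lower that ratio, while better transfer raises it.

Stress comes from the force logs and photo diameters, assuming circular sections. Fibril strain is the fractional change in D-period, so I'll check the summary by refitting the meridional peaks with a Gaussian and local background. Its model counterpart is strain averaged along the fibril. I also need to check whether tissue strain came from grip travel, since slip mimics poor transfer, and whether both visits included both groups. If not, treatment and visit are confounded.

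The summary hides each fascicle's starting D-period, which strong glycation can shorten, so extra strain needn't mean reaching a longer period. I'll compare the groups at a common pre-stress. If they differ, I'll give each its own reference period and fit stress against absolute D, comparing stiffness in MPa/nm and reporting the shift separately.

I'll fix volume fraction at 0.7, testing 0.5 to 0.8, and fit the linear region, letting glycation change the fibrils, the interfibrillar shear stiffness, or both. Validation means predicting held-out fascicles, bootstrapping by animal (or fascicle if unknown) and recovering known parameters from synthetic data. If the versions predict equally well, I'll report a range for the split.

Microscopy can wait unless volume fraction changes the conclusion, and finite elements unless I need sliding or yield.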